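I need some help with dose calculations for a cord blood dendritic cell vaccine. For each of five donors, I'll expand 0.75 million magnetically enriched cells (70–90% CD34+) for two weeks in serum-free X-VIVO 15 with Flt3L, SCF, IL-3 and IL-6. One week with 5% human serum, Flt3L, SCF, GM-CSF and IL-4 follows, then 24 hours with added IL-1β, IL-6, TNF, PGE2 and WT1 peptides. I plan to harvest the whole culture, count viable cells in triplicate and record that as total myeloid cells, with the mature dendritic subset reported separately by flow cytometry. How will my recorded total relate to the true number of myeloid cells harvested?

Your recorded total should closely match the true number of viable myeloid cells, within ordinary counting error. The enrichment leaves roughly 75,000 to 225,000 CD34-negative cells, only some of them lymphocytes. To matter, those would have to multiply alongside the progenitors, but your media contain no added IL-2, IL-7 or IL-15, and 24 hours with peptides is too short for T-cell expansion. Meanwhile, the progenitors typically expand tens to hundreds of times under conditions favouring myeloid differentiation. Even if every contaminant were a surviving lymphocyte, a 50-fold overall expansion would leave them at 0.6% or less. Record the total as planned, and multiply it by the mature dendritic fraction to calculate the dose.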